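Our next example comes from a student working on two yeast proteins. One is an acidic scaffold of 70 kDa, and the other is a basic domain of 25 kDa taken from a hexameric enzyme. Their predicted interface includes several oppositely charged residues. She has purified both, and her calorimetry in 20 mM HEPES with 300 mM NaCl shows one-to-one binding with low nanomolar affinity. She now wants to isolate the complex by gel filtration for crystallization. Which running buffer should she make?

Remember when salt causes trouble on a sizing column. If two proteins depend on a weak attraction between charged patches, ions screen that attraction while the column dilutes and separates the partners. A domain removed from an oligomer is especially vulnerable because it has lost avidity. For such a pair, even 50 mM NaCl can be far too much, and you would begin near 5 mM.

Now look at her calorimetry buffer. These same purified constructs bind tightly in 300 mM NaCl. Whatever those charged residues contribute, the interaction tolerates salt and needs no help from the hexamer.

She should therefore make an ordinary buffer, such as 20 mM HEPES, 150 mM NaCl, pH 7.2. She mixes the scaffold with about a twofold molar excess of the small domain, incubates on ice, checks for precipitate, and injects. She also runs each protein alone, then uses SDS-PAGE to find the earlier fractions containing both. Those are the ones to pool. Stripping out the salt would only invite adsorption to the resin and nonspecific association.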